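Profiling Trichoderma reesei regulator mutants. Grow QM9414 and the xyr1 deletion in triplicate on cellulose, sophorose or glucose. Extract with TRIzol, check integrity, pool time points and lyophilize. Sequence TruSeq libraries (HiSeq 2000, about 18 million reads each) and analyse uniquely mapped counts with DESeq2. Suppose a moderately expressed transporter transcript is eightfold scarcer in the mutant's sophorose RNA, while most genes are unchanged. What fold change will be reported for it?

DESeq2 will report roughly an eightfold decrease, or a log2 fold change near −3 for the mutant relative to QM9414 on sophorose.

DESeq2 scales libraries using the median of gene-wise count ratios. Losing XYR1 removes some very abundant cellulase and hemicellulase transcripts, which frees reads for other genes and could skew normalization by total counts. Because most genes are unchanged, the median ratio corrects for this and leaves the transporter's decrease intact.

At 18 million reads, a moderately expressed gene should have roughly hundreds to a few thousand counts in the parent and tens to hundreds in the mutant. With triplicates, that is enough to estimate an eightfold difference well, and any fold-change shrinkage should be slight. Transcript length and unique mappability are the same in both strains and cancel in the ratio, as do the shared effects of extraction and lyophilization. Since time points were pooled, the reported value describes the difference across the pooled sampling period.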